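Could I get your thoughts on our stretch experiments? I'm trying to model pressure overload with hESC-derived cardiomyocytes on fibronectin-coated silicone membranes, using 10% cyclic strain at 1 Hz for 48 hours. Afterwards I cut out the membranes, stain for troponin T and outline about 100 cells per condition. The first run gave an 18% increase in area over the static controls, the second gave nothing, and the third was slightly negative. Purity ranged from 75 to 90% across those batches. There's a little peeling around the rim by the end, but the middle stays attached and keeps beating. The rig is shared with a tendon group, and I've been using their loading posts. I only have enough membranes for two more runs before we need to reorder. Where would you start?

I'd start by checking how much strain reaches your cells, before spending another run. Borrowed posts and peeling both make that uncertain, although your three results could also be scatter around a small effect.

1. The membrane may not be stretching as programmed. Tendon groups often use uniaxial posts, which need matching plates and their own calibration. Put ink dots on a used, uncut membrane, or sacrifice one new well, and film it cycling under medium. Measure dot spacing in both directions, then check post centering, lubrication and any vacuum seals.

2. The cells may be coming loose. A partly detached sheet can keep beating while receiving little strain. If you can image it stretched and relaxed, check that spacing between cells changes with the membrane. Plasma treat untreated silicone before coating with 10 to 25 µg/mL fibronectin, seed below confluence, allow three to four days for attachment, and ramp up strain over a few hours.

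3. Area may be too noisy. It depends on density and non-myocyte content, and stretch can change shape without growth. Match age and seeding density, fix before cutting, and outline cells blind in preset fields over the post. First, reanalyze your existing images blind and compare the static controls across runs. If the 18% came from one unusually small or crowded control, I wouldn't trust it.

For the next run, use one batch at 85% purity or better, ideally with three membranes per condition and static controls on identical silicone. Make NPPB and NPPA qPCR the main readout at 24 hours, halving each membrane if you also want staining, in which case fix that half immediately. Include a static well with 10 nM endothelin-1.

If stretch raises NPPB, repeat unchanged with a second differentiation. If only endothelin works despite verified strain and attachment, try 15% in the last run. If neither works, sort out the cells and medium on ordinary plates first.

Before reordering, consider engineered tissues on stiff posts, since they model afterload better than cyclic stretch does.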